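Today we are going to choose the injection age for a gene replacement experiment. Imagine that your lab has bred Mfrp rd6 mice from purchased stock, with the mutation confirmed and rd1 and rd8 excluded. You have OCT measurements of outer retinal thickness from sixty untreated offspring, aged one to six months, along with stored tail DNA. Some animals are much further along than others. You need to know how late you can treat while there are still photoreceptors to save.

Most people would fit a curve of thickness against age, see where it crosses half of normal, and inject before then. That assumes all sixty mice have the same disease.

They may not. Purchased rd6 stock can carry Pde6b rd10, an exon 13 mutation that an exon 7 assay for rd1 calls wild-type. Carrier pairs give one-quarter homozygotes on average, and in those pups the outer nuclear layer is gone by six weeks, while ordinary rd6 mice still have it. Pool them and your treatment window looks too short. Treat them and a good vector may seem to fail, because supplying MFRP does not repair Pde6b.

So first, and above all, genotype the founders and the measured mice for rd10. Amplify exon 13 by itself and Sanger sequence c.1678C>T. A lone C on the coding strand means wild-type, a double C and T peak means carrier, and a lone T means homozygote.

Second, rebuild from rd6 homozygotes free of rd1, rd8 and rd10. If you need a carrier's line, cross it to a noncarrier and select clean rd6 homozygotes. Bank DNA and test all newcomers.

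Third, scan litters by OCT at four and six weeks, now and in later generations. A detached or severely thinned subgroup warns you of a mutation your panel may lack.

Fourth, if that subgroup stays unexplained, sequence affected and unaffected relatives' genomes at about 30-fold coverage, because guessing genes from appearance can mislead. In an affected-by-unaffected cross with mixed offspring, try both the recessive pattern, homozygous versus heterozygous, and the dominant pattern, heterozygous versus wild-type. Confirm coding candidates in further mice.

Now fit your curve, using animals that tested clean, and choose the age. This warning rests on a single colony, so let the DNA decide whether it explains your own spread.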